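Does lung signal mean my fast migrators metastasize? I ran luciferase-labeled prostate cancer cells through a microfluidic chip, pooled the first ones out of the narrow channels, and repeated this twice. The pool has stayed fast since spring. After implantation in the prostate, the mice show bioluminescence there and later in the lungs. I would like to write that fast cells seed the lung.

That light comes from whichever labeled cells survived two selections, first the chip and then the mouse. A pool can stay fast for months while carrying many parental-like cells, which may produce almost all the signal. Find a heritable marker that distinguishes the fast cells, such as DNA content, or repeat with barcoded clones of measured speed. Compare their fraction of the injected batch with their fraction of human tumor cells in each primary and lung lesion. Credit only populations you recover. Until then, write that the pool metastasized and the cells responsible are unknown.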